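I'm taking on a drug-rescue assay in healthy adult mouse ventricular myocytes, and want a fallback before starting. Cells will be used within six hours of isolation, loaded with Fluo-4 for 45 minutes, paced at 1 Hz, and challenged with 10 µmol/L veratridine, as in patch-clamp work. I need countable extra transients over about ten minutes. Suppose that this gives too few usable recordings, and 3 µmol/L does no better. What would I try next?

Both doses belong to a range established with the cell's own responses held still. Release those responses, let them reinforce one another over hundreds of cycles, and the working range can shift by orders of magnitude. Two settings that are both far beyond it will look equally bad.

In my cells, no pipette will cut depolarisation short or carry sodium away. A small population of open channels is probably enough to ratchet up sodium, and with it calcium. Both doses should end in hypercontracture. Since a threefold cut wouldn't help, I could easily decide that dose was irrelevant and waste weeks on collagenase lots and dye loading.

So my next move is down to about 20 nmol/L, and really it should be my first. Although that looks inactive by patch-clamp standards, it can set off unpaced transients in these cells within minutes, while higher doses produce overload with no way back. It's a lightly tested starting point, and my bath may shift it. I'll pick cells with clean baselines, superfuse for more than two minutes, and count peaks that miss the logged stimuli over the last 50 seconds. If the rhythm stays regular I'll nudge the dose up, and if cells creep toward hypercontracture I'll lower it, until extra events last the ten minutes in cells that survive.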